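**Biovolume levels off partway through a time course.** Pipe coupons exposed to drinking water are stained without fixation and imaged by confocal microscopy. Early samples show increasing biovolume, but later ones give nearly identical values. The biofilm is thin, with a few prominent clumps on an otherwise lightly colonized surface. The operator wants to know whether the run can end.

The clumps matter because they hold much of the biomass and may stain only superficially. Cell numbers can then increase severalfold with little change in biovolume, despite low coverage.

Check XZ and YZ slices through the largest clumps for dark interiors at each time point. Detach cells from an unstained piece of each imaged coupon, and measure counts and intracellular ATP per area. If these increase and clumps look hollow, follow their trend and report biovolume as a lower bound. Until checked, the plateau does not justify stopping.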